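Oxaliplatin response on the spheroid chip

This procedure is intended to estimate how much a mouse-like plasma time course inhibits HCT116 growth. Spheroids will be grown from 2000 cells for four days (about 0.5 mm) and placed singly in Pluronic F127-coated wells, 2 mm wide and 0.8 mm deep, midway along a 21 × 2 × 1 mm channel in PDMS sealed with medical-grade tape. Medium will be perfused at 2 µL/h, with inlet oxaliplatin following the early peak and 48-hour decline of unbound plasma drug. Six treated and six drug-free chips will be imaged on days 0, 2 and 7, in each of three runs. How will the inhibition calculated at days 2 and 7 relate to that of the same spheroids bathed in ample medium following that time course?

The channel holds 42 µL, so at 2 µL/h its contents are replaced only every 21 hours. Drug takes roughly 10 hours to reach the spheroid, and diffusion spreads it over several millimetres on the way. The early peak will arrive late and greatly flattened.

The materials matter much less. Oxaliplatin is hydrophilic and partitions little into PDMS, and the controls share the coating and tape. The slow perfusion, however, supplies only 48 µL of medium daily, so nutrient depletion and acidification may restrain growth as spheroids enlarge. Sharing this with controls does not cancel it, because the larger controls are limited most, and slowly dividing cells tend to respond less.

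Inhibition at day 2 will therefore probably be lower than in ample medium. By day 7 the delay matters less, since much of the cumulative exposure still arrives, but restricted growth could keep the estimate low by an uncertain amount. Raise the flow to about 2 µL/min, cutting transit to roughly 10 minutes, and compare control growth with well-fed spheroids off the chip.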